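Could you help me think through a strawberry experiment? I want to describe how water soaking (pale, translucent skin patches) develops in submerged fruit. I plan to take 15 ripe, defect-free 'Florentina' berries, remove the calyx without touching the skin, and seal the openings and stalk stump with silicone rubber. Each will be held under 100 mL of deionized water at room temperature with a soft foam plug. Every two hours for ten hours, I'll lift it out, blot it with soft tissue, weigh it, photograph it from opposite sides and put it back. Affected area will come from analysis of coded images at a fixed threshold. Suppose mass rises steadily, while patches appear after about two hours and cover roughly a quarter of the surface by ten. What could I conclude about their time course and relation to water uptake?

Let's start with what our two readouts respond to. The balance reports water gained minus any juice lost. The camera reports changes in light scattering and colour as tissue floods and cells leak pigment. Surface water could mimic both, but blotting removes most of it, and a leftover film would give a roughly constant offset. Without water soaking, we might see glints or fixed pale areas, but we would not see translucent patches spreading.

Could our handling create those patches? Strawberry cuticle is very thin, and cracks admit water. To explain the result, though, five gentle blottings would have to start damage covering much of a quarter of the fruit. Our first patches appear at the first inspection, before repeated blotting could act. Mass also rises steadily, whereas accumulating damage should tend to accelerate uptake. Meanwhile, deionized water against sugary tissue supplies a strong osmotic drive throughout, so handling is probably a minor contributor. The soft foam is similarly unlikely to matter, since its effect would centre on one small contact area visible in the photographs.

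We can conclude that, under these conditions, water soaking becomes visible by about two hours and spreads to roughly a quarter of the surface by ten, increasing alongside cumulative net water uptake. Our sampling places onset only within the first two hours or so, so it cannot establish a precise lag. Plotting each berry's affected area against its percentage mass gain will describe the relationship, which fits uptake driving the symptoms, although their shared rise with time does not itself prove causation.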